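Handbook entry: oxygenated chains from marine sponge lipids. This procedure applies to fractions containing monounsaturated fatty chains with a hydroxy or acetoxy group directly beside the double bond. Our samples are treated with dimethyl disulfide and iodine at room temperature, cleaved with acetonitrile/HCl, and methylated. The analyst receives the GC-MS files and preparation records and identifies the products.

1. Check whether the chain was acetylated, because allylic acetates mainly undergo substitution, whereas free alcohols mainly form normal bis(methylthio) adducts.
2. In either case, expect mostly mono(methylthio) alkenes after hydrolysis. Acid destroys the alcohol's adduct, so the customary adduct search fails.
3. Search 12 mass units below the chain's acetoxy methyl ester, since methylthio has taken the oxygen substituent's place.
4. Allow for two isomers, because sulfur can occupy either end of the allylic unit.
5. Look 94 units above the thioethers last, since tris(methylthio) products remain minor even after four days.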